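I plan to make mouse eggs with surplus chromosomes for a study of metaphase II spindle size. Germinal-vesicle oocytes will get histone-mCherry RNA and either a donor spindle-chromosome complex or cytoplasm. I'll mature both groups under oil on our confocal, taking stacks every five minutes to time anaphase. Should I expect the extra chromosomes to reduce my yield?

Your way of watching maturation is also part of the conditions under which it happens. When observation stresses cells, altered ones may cope worse than controls, so equal settings needn't mean equal harm. People studying bacteria in squid face this with a fluorescent sensor: the strain that should form the biggest clumps forms small, loose ones when carrying it, possibly from heavy reporter expression.

On the confocal, then, I wouldn't be surprised by fewer divisions after transfer. But much or all of that loss could depend on filming, to which these oocytes may be unusually sensitive. The evidence is too slight to promise a figure, and you could end up abandoning a workable way of making eggs.

Before holding the chromosomes responsible, mature half of each group in the incubator with the same reporter and medium. Score polar bodies in all four groups together, and spread a sample to confirm segregation. Do this even if filmed controls look fine, and certainly if they mature poorly. If the deficit shrinks convincingly without imaging, produce your eggs in the incubator and film only a subset for timing.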